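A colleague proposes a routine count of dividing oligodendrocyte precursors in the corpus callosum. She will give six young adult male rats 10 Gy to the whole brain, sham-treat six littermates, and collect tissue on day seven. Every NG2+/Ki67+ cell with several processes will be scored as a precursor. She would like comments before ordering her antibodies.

This count risks crediting precursors with microglial division. Dividing microglia can label for NG2, most have processes, and their numbers climb about eightfold by day seven after this dose. Precursors do respond, but the size of any overcount must come from her own sections.

She should co-stain a few brains from each group for Iba1 and determine what share of NG2+/Ki67+ cells carry it. If either share is sizable, dropping those cells from the precursor tally is the first correction to attempt. I recommend approval with Iba1 added to the order.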